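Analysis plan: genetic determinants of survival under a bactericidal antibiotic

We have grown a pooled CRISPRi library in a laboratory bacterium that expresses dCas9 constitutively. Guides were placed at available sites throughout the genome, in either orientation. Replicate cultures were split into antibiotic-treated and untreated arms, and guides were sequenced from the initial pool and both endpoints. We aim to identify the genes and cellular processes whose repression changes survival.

Because dCas9 is always on, strong guides against ribosomal genes, which pair with the coding strand, will largely be gone before treatment. Scoring only strong guides would omit these genes. Their template-strand guides repress mildly and persist, so we will analyze them as partial loss-of-function alleles.

1. We will label guides by strand and keep the classes separate. Only non-targeting or neutral intergenic guides will form the null.
2. From frequencies, we will calculate baseline fitness, log2(untreated/initial), and response, log2(treated/untreated).
3. Genes retaining at least two coding-strand guides with reproducible untreated counts will be scored from those. Essential genes that have lost them will receive labeled template-strand scores.
4. We will calculate Z = (gene mean − null mean)/null standard deviation and run Mann-Whitney tests against the null, correcting for multiple testing.
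5. We will plot template-strand responses by functional class, expecting translation genes to shift toward tolerance together.

Flat template-strand results will count as inconclusive. Since slow growth alone can mimic enrichment, claims of protection will require absolute colony counts from mild inducible knockdowns.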